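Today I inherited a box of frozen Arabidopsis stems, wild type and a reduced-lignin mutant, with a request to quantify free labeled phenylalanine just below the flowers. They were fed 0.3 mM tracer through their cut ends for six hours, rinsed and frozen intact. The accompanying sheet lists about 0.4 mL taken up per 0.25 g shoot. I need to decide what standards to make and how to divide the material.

My first thought is 400 µL × 0.3 nmol/µL ÷ 0.25 g = 480 nmol/g, less something for lignin. But that only limits the average. I cannot subtract an unfed consumption rate and call the rest free, because feeding probably speeds lignification and I have not traced the other destinations.

The base gets first access and behaves as a strong sink. For wild type, I should expect several tens of nmol/g in the first 2 cm and a twentieth to a thirtieth of that higher up. My target is thus a few nmol/g, about a hundredth of my first guess.

I will make standards from 0.2 to 100 nmol/g, centered near 4. Then I will cut a few frozen stems into 2 cm lengths, set leaves and flowers aside, and measure both isotopic forms before adjusting the range. A flat unlabeled profile will not reassure me about delivery.

The mutant might let more label through, but the sink explanation is only inferred. It gets its own profile before I compare tips.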